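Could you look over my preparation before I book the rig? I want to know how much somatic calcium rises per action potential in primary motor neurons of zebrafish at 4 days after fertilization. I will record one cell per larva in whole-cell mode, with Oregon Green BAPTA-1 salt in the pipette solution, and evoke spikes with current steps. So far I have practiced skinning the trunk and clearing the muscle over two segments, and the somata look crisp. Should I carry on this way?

Your indicator enters through the patch pipette, so the cell you seal onto is the cell you label. Carry on with your dissection.

Clearing muscle becomes a concern when a population of motor neurons is loaded by soaking the trunk in AM ester dye. Uptake then seems to depend on peripheral axons, which dissection can sever, and an uncovered cord may let interneurons load too. In that experiment you would take off only the skin. Your labeling does not use that route, and your electrode needs a clear path to the soma.

Anesthetize, immobilize and pin the larva as usual, then gently remove the muscle over your two segments. Approach with light positive pressure so that little indicator spills. After breaking in, wait for resting fluorescence to level off, and confirm the cell's identity from its position and filled axon. Deliver your current steps, subtract background, and calculate ΔF/F = (F − F0)/F0, taking F0 just before each step. Plot the peak against spike count, and use the slope of the linear portion.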